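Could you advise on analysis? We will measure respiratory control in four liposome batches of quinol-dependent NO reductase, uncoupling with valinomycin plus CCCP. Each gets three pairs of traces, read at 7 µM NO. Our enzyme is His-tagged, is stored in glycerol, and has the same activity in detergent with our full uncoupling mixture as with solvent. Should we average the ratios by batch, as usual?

Your ratio assigns a drug-induced change to one process, which misleads whenever the drug also alters another contributor. The Notch inhibitor DAPT, for instance, can also reduce calcium entry, inflating Notch's apparent role. Valinomycin can similarly inhibit a quinol-dependent reductase directly, hiding the acceleration from uncoupling, and averaging would preserve that bias.

But this requires an enzyme that responds to the mixture when there is no gradient to remove. Yours is unaffected in detergent. You also compare rates at the same low NO, avoiding substrate inhibition.

Go ahead as usual. Divide uncoupled by coupled rate for each pair, average within batches, and report the mean and confidence interval with n = 4.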